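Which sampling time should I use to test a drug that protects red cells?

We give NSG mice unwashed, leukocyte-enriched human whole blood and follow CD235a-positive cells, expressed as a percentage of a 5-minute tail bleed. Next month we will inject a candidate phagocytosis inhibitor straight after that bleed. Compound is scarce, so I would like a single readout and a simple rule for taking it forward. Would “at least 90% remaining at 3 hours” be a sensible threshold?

Your blood is unwashed and leukocyte-enriched, and with that product a 5-minute reference sits in a trough. Untreated mice are likely to read above 100% at 3 hours, so an inactive compound could easily pass your rule.

Part of the human dose has already been sequestered when you first bleed. Over the following 2–4 hours, cells seem to re-enter the blood, and you divide those larger counts by a depressed starting value. You will probably see no initial fall at all. No fixed correction will rescue the threshold, because the size of the rise is too variable.

I would set up the screen this way.

1. Change to leukoreduced packed red cells, which matters more than anything else here. They decline without rebounding and typically reach half of baseline in roughly 4 hours, give or take several hours.
2. Include concurrent vehicle controls, and judge the compound against them.
3. Match body weights and inject around one billion cells in 200 µl throughout. Clearance appears to saturate, so a slightly generous dose can look like protection.
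4. Spike the dose with about 20 µl of washed mouse red cells whose fluorescence you have verified, and run an aliquot on the cytometer.
5. Bleed at one fixed time between 2 and 3 minutes, then give the compound. Sample again at, for example, 1, 4 and 8 hours in the first run.
6. Compute recovery = (human/tracer in blood) ÷ (human/tracer in the aliquot). Check that the tracer holds steady, and keep raw and normalized values alongside recovery.
7. Choose your eventual single readout near the observed 50% crossing in controls, rather than trusting a fitted half-life.

If whole blood is essential, first run vehicle alone, sampling densely from 1 minute. The rebound has only limited, single-laboratory support, and this will check it in your hands. Even then, a drug effect could reflect altered release as well as reduced destruction.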